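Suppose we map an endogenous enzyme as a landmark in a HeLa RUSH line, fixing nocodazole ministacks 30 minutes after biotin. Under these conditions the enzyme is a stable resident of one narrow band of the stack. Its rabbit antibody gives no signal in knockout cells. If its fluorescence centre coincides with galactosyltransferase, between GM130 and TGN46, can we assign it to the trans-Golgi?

Antibody cross-reaction would be the usual objection, but the blank knockout answers it.

The assignment rests on an average, and averages deceive when they unite components that behave differently. In an illusion involving real and rubber hands, for example, pooling ratings of ownership and touch can bury a change confined to ownership. With RUSH cargo at 30 minutes, pools in the cis-Golgi and trans-Golgi network can similarly combine into an apparent trans-Golgi position. This is not seen consistently across laboratories, and should be checked when locating moving cargo.

For that error to arise, the measured protein must occupy separate sites. Here the antibody detects a resident confined to one band, whatever the released cargo is doing, and the centre of one band lies within it. Measure the centres in the ordinary way and, if the enzyme matches galactosyltransferase, assign it to the trans-Golgi.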